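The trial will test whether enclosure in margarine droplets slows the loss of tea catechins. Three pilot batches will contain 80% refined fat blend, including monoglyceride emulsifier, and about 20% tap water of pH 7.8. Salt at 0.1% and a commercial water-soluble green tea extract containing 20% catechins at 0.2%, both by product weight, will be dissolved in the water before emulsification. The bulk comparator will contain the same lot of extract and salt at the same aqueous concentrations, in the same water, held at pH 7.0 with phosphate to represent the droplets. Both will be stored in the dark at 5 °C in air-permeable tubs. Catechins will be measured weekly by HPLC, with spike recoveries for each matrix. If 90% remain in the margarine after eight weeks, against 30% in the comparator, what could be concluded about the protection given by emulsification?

Retention of 90% against 30% would mean roughly an elevenfold difference in rate, if the loss is first order. Poor extraction from fat is an unlikely explanation, since there are spike recoveries for each matrix and missing catechins would make the margarine look worse. Light and temperature are matched. Oxygen dissolves well in fat and the tubs admit air, so I would not assume the droplets are starved of it, and any barrier the fat does provide could fairly count as protection.

But are the droplets really at pH 7.0? The tap water starts at 7.8, and nobody has measured it with the extract added. Since 0.2% of the product is dissolved in a fifth of its weight, the water contains 1% extract, or about ten grams per litre. Eight of those grams are something other than catechins, and tea extracts commonly contain organic acids. Tap water usually has only a few millimoles of bicarbonate per litre to resist them. The droplets could easily sit at pH 6 or below, while phosphate holds the comparator at 7.

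That difference matters because catechins oxidise much faster as their phenolic groups lose protons. They are fairly stable in mild acid and considerably less so near neutrality. A gap of one or two pH units could produce much or all of the elevenfold difference, so the same solution might keep just as well without ever being emulsified. All three batches would share this bias, and their agreement would not expose it.

I cannot tell the actual pH from the recipe, although I think acidification is likely. From the proposed result I would conclude only that catechins keep well in this margarine, with the contribution of emulsification unknown. Before starting, I would replace the comparator with a portion of each batch's actual aqueous phase, without phosphate, and follow its pH alongside that of water separated from the margarine. Only an advantage that persisted at matching pH would I credit to enclosure.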